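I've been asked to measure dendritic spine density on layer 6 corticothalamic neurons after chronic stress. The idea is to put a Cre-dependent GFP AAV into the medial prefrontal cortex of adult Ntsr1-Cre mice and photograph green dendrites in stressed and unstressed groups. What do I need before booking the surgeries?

Green needn't mean layer 6 here. Depending on the lab, this line labels mostly layer 6 corticothalamic cells (listed as GN209) or accumbens-projecting layer 5a cells instead (GN220). The gene may mark different cells in higher-order cortex, or the transgene may stray from the gene's pattern.

I'll confirm our founder, inject three mice regardless, immunostain GFP and layer markers, count cells by layer, and image both accumbens and mediodorsal thalamus. If layer 6 and thalamus dominate, I'll start the spine work. If layer 6 is missed, I'll take FoxP2-Cre through the same checks.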